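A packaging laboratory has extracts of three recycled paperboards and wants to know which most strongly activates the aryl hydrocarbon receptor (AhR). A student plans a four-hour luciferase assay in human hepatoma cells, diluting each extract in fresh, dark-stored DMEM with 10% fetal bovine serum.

**What could hide a response?**

DMEM itself can raise AhR reporter output a few hundredfold over phosphate-buffered saline (PBS), despite dark storage. Fetal serum suppresses this erratically, so fold inductions shrink and fluctuate.

**What should the student change?**

She should rinse off the medium, dose in warm PBS, and divide viability-checked signals by the solvent-matched PBS vehicle mean. Evidence is limited, so she should compare backgrounds across several days.

**Is the resulting order universal?**

No, it can reverse between fluids. She should repeat in pure adult human serum and report both.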